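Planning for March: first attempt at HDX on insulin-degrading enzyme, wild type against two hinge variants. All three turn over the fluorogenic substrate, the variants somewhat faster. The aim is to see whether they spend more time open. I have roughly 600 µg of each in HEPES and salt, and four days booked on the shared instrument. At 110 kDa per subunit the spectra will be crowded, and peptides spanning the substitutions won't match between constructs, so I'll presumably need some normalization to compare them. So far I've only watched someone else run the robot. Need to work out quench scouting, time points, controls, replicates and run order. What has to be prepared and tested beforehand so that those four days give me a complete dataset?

Get the quench and peptide maps settled beforehand, ideally in a borrowed half day that doubles as robot practice. Scout 1, 2 and 3 M final guanidine at pH 2.5, map all three constructs, and check carryover. Use ion mobility, if available, for crowding.

Shared peptides compare directly. Those spanning substitutions need each construct's maxD (three hours in 6 M deuterated guanidine, 25 °C) and allowance for changed intrinsic rates. Although IDE prefers short substrates, it might cut itself while unfolding, so test maxDs beforehand with and without inhibitor pretreatment (2 mM 1,10-phenanthroline). Use the inhibited version if it rescues missing peptides.

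Check each protein by SEC, then match buffer and concentration, since IDE oligomerizes. At 50 pmol per injection, you have about 100 injections each.

Use day one for undeuterated references and a pilot, days two and three for maxDs and triplicates at 10 seconds and 1, 10 and 120 minutes, and day four for repeats. Interleave constructs within each time point, with blanks between. Inspect the pilot for bimodal envelopes, which can reveal slow opening.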